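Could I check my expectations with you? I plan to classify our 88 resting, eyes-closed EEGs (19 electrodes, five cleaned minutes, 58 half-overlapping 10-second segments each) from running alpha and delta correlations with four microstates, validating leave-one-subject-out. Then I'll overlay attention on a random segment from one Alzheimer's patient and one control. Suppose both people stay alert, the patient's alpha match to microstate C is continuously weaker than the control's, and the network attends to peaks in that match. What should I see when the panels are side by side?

The first thing I'd consider is whether one random segment could misrepresent either person. Alpha waxes and wanes, and drowsiness can weaken it enough to make a control resemble a patient. To reverse your picture, though, the fluctuation would have to close the gap between these two people. You've stipulated that both stay alert and that the patient's match is continuously weaker, so the choice of segment should change the timing of the peaks and the size of the gap, but not its direction. Ten seconds also contains roughly a hundred alpha cycles and many microstate transitions, so there will be plenty of peaks to see.

The other consideration is how the display is scaled. Attention is usually normalized within each input, so it shows which moments matter relative to the rest of that segment. A weaker trace still has local peaks, and these can receive just as much weight as the control's higher ones. This affects how you read the colours, but leaves the difference between the correlation traces intact, provided you don't rescale each panel separately.

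You should therefore see the control's alpha correlation with microstate C running higher and the patient's running lower, with attention concentrated on the local peaks in each. The control's highlights will sit on stronger matches and the patient's on weaker ones, although the patient's highlights need not be fainter or fewer. The peaks won't line up in time across panels, and your assumptions predict no particular difference in delta or the other microstates. Plot the original correlations on shared axes with a common attention scale, using the model from the fold in which each person was held out. The figure will then fairly illustrate the difference and where the network looks, while your leave-one-subject-out results show how well the classification generalizes.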